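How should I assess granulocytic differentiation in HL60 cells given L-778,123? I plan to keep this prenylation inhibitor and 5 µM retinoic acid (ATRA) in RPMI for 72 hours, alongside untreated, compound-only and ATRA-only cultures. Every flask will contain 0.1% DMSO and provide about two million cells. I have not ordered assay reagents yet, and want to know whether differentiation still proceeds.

Many people would worry that DMSO itself differentiates HL60, but yours is matched across flasks and far below the usual inducing dose. More relevant is that you are inhibiting something cells use for many jobs, possibly including producing your readout. A measurement can then move without any change in what it supposedly represents. In chromatin work, for instance, degrading the cofactors CBP and p300 can boost production of an introduced protein, possibly disguising its weaker binding to chromosomes.

Your bias would run the opposite way. Continuous L-778,123 holds surface CD11b down, probably by disrupting vesicle traffic, and also prevents nuclear lobulation. The two customary assays would report a block in differentiating cells.

Order primers for ITGAM, ITGB2 and JAML, and verify your reference, since ribosomal gene expression falls during differentiation. Conclude that the program proceeds if Day 3 transcripts clearly exceed both ATRA-free controls and track ATRA alone. Back this up by washing duplicate ATRA arms into drug-free medium at 24 hours. Look for surface markers and respiratory burst there, and expect the inhibitor-treated nuclei to stay round.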